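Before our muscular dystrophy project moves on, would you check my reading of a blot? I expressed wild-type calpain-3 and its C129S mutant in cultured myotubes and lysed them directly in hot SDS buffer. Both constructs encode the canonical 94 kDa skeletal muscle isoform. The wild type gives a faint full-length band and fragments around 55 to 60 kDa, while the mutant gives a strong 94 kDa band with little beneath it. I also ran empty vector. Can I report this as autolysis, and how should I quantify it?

Bands below a full-length protease arise when it cuts itself, when other cellular enzymes cut it, or when it breaks down during extraction. An active-site mutation removes only the cutting that the protein performs itself.

That distinction matters with splice variants or unfamiliar cell types, where self-cleavage may contribute little. In melanoma cells, for instance, the calpain-3 variant hMp84 gives substantial full-length protein and similar fragments whether or not its active site is mutated, although essentially only the wild type injures the cells.

Your constructs, however, encode the canonical muscle isoform, and you expressed them in muscle cells. Rapid autolysis is well established for this isoform, and C129S is expected to accumulate largely intact. Your lanes agree, so go ahead with the ordinary interpretation.

1. Choose an exposure in which the strong mutant band is unsaturated, and confirm comparable loading with a total protein stain.

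2. Measure the 94 kDa band and the fragment region in each lane, subtracting local background. Use the empty-vector lane to account for the myotubes' own calpain-3.

3. Calculate the cleaved fraction as fragment signal divided by the sum of fragment and 94 kDa signals. Expect a high value for the wild type and a low one for the mutant. This is more stable than a fold change based on the barely visible wild-type band.

4. Repeat with independent cultures, keeping the harvest time, antibody and hot SDS lysis the same. That lysis already minimizes breakdown during extraction.

5. Plot the paired values beside a representative blot showing both size ranges, and state where the antibody binds, since it detects only fragments that retain its epitope.

You can report that wild-type muscle calpain-3 undergoes autolysis in your cultures and that the C129S substitution largely prevents its fragmentation.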